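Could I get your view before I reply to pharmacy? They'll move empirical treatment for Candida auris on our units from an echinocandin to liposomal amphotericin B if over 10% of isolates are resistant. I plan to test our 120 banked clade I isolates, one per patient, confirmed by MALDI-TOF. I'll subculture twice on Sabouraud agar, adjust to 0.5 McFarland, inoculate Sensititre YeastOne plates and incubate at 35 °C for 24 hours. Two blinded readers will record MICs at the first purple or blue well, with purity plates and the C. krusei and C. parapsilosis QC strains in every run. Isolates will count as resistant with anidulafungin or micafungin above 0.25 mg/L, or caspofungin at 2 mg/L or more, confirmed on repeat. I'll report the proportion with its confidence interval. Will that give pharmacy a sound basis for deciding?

What matters most is whether growth in a well reflects resistance that a patient would experience. Candida auris responds to echinocandin stress by remodeling its wall and making more chitin. With caspofungin especially, isolates with a normal drug target can keep metabolizing at high concentrations. YeastOne reports metabolism, so those wells can stay pink. Reading the first purple or blue well handles regrowth above a clear endpoint, but not continuous pink across the row. Because your definition accepts any one drug, caspofungin alone could inflate the count, and repeating the test could simply reproduce the artifact.

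The other cutoffs deserve attention too. A threshold above 0.25 mg/L matches EUCAST values, but YeastOne is aligned with CLSI methodology, and its wild-type anidulafungin readings can reach that boundary or a dilution beyond. Your QC strains show that the plates work, without validating either interpretation for C. auris. Just thirteen positive isolates would cross pharmacy's line, so a few false calls could move patients to a more nephrotoxic drug, against which clade I susceptibility is itself uncertain.

I am less concerned about banking and recovery. Two subcultures should restore normal growth, and resistance caused by FKS1 mutations should persist through them. Incubation at 35 °C for 24 hours is appropriate provided the growth control has turned pink. One isolate per patient avoids counting persistent carriers repeatedly, and the purity plates cover mixed cultures.

I would make two changes before giving pharmacy a figure. First, remove caspofungin from the resistance definition. Second, treat your anidulafungin and micafungin cutoffs as a screen, and confirm flagged isolates by FKS1 sequencing, with reference broth microdilution to settle any that lack a recognized mutation. Report that confirmed proportion with its interval, which would be roughly 6% to 17% if the estimate landed at 10%. I am quite confident the current definition risks overstating resistance, although I cannot tell whether the excess would be large enough to reverse the decision on your units.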